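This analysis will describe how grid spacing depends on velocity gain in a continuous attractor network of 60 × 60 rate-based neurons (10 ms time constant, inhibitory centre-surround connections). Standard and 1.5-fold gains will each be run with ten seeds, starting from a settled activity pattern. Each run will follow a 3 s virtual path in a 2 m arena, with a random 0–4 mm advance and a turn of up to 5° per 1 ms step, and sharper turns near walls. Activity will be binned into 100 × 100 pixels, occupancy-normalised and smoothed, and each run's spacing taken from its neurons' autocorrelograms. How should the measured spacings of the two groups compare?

In an attractor network, velocity input slides a periodic activity pattern across the neural sheet, and a neuron fires whenever a bump passes over it. Higher gain moves the pattern further per metre travelled, so the underlying spacing should vary inversely with gain. An autocorrelogram can recover that spacing only if the path has sampled several neighbouring fields, and the gaps between them, in two dimensions.

Could such a short, fast path do that? At a mean of 2 mm per step, 3,000 steps cover about 6 m. With 2 cm pixels, that visits roughly 300 to 400 of the 10,000 pixels, or 3–4% of the arena. The small turns mean that the track will consist of a few sweeping arcs. Even smoothing it into a band 10 cm wide would cover only about 15%, and most fields would be missed or merely clipped. Occupancy normalisation cannot supply rates for unvisited places.

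The autocorrelograms will therefore be dominated by the shape of the track and chance encounters with fields. Many will lack a ring of six peaks, and any spacings extracted will be unreliable. Averaging over neurons will not repair this, because all neurons in a run share one path, and ten seeds simply give ten inadequate maps. The groups may overlap or differ by a misleading amount, so similar values must not be read as showing that gain has no effect.

We will instead extend each run to at least 100 s, giving roughly 200 m of path, use matched paths for both gains, and confirm good coverage and six clear peaks. Since 2 m/s is fast, we will also check that the pattern's speed stays proportional to the input at the higher gain. Under those conditions, the 1.5-fold group should have about two-thirds of the standard spacing. The 3 s runs cannot reliably measure that difference.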